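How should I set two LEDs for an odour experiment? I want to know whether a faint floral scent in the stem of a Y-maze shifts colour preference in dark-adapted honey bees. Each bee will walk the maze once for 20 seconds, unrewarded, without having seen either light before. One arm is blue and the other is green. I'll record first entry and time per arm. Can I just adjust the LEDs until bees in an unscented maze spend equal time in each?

Yes, that will work for both of your measures.

Matching on time causes trouble when walking honey bees choose between UV and either blue or green. Only about a third enter the UV first, and when both colours are new, UV overtakes about halfway through. The equal totals then conceal an unequal start.

Your pair is blue and green, and both will be new to every bee. Once matched on time, that pair stays balanced from the first choice to the end of the trial, so you don't need a separate calibration for first entries.

1. Mark an entry line on each arm, and fix the dark adaptation period and the moment the 20-second clock starts. Use these rules throughout.

2. Hold the green LED steady and choose several blue intensities, from clearly dimmer to clearly brighter.

3. Run a separate group at each setting without scent or reward. Use each bee once, since even a few brief exposures reduce the time spent in a colour relative to a new one. Put blue on the left for half the bees, and clean the maze between runs.

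4. For each bee, subtract seconds in green from seconds in blue. Plot the mean difference against blue intensity and find where it crosses zero.

5. Confirm that setting in fresh bees, then record the output of both LEDs so that you can reproduce it.

6. Randomly assign new bees to scented or unscented runs on the same days. Use separate, identical mazes to prevent scent carrying over, and handle both groups alike.

7. Compare the scented and unscented groups on the proportion entering blue first and on the mean time difference, giving a confidence interval for each effect.

Go ahead with the equal-time setting and use it for the whole experiment.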